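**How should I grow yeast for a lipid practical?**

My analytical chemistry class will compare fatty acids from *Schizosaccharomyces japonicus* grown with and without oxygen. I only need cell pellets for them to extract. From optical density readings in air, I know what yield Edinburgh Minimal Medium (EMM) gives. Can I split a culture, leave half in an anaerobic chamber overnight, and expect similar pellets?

That pellet would still contain lipids made in air, and its size would tell you little about sustained anaerobic growth.

Start with an aerobic overnight at 30 °C. Dilute it into the same medium, purged of oxygen, inside the chamber. Let this preculture finish exponential growth, then use it to seed the harvest flasks. Add no sterols, because hopanoids take their place.

In anaerobic EMM at 37 °C, growth can roughly match that in air, and unsaturated lipids disappear with passaging. Experience with EMM varies between labs for unexplained reasons, however, so rehearse at your planned temperature before promising pellets.

In the rehearsal, grow cells in EMM and yeast extract with supplements (YES), each with and without oxygen. Add *S. pombe* to the chamber, since its sustained growth warns of oxygen contamination. If anaerobic EMM alone fails for *S. japonicus*, use a tested substitute for both pellets: YES or buffered, supplemented yeast nitrogen base. Choose culture volumes and harvest time from the lag, doubling time and plateau measured after the preculture.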